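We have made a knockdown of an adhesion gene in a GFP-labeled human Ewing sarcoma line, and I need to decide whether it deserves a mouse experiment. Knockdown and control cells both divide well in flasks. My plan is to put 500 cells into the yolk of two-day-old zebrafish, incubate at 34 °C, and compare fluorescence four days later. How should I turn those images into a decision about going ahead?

Test your control cells in both the yolk and the perivitelline space before comparing genotypes. Ewing sarcoma can almost disappear from yolk while growing at the other site. If your controls are dying, a knockdown that really impairs growth could look inert.

Use one cell preparation at 34 °C and photograph each larva every day. Multiply tumor area by mean intensity and add up all deposits to get B. Verify proportionality to injected cell number, then graph percent of starting B against both fish age and days since injection.

Experience differs between labs, so let this pilot show whether your grafts expand, hold steady, or dwindle. Watch your last day closely. In yolk at 31 °C, B16 mouse melanoma can grow for three days and then crash at 5 to 6 days of age. Dexamethasone prevents this, hinting at rejection, but your line may behave differently.

Compare genotypes where controls grow. Use B(final)/B(0) if there is no peak. If there is one, fix its day beforehand and compare B(peak)/B(0) and B(final)/B(peak). A reproducible deficit there would support moving to mice.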